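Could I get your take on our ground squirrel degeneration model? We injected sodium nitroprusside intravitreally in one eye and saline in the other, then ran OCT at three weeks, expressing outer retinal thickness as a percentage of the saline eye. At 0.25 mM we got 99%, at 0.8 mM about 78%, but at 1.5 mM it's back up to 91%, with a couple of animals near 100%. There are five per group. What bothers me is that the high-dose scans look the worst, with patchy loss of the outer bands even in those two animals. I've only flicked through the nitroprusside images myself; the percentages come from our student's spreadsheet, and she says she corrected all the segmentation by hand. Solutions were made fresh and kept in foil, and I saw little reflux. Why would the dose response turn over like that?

My best bet is that your high-dose saline eyes are damaged too. In ground squirrels, nitroprusside around 1.5 mM can injure the opposite retina, and two equally thinned eyes score 100%. The route is unknown and not every animal is affected, so first check the saline scans and raw microns against any baselines, or the 0.25 mM group's saline eyes.

If they look normal, there are two other possibilities:

- The worst patches may have dropped out of the average. Where bands vanish, even careful hand correction means leaving gaps, interpolating or following the wrong boundary. Fixed sampling points can also miss lesions.
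- The thickness may be real but consist of debris, swelling or gliosis. You'd see correctly placed boundaries around disorganised, often hyperreflective tissue.

Sit down with your student and open the two animals near 100% with the segmentation overlaid. Trace a damaged patch through to its spreadsheet entry, ask what she did when a boundary was invisible, and compare the number of missing points across doses.

Then rescore both eyes in all groups, masked, on a fixed grid, recording absent layers as zero and unreadable images as missing. I'd make the fraction of scan length with outer band loss the main endpoint, with total retinal thickness alongside. If saline eyes are damaged, report how many and drop the ratios, which understate the injury. If it's still unclear, count photoreceptor nuclei in sections through the lesions.

With five per group, 78% versus 91% could also be partly noise, so I wouldn't change doses or inject more animals before rescoring. In future, measure each eye against its own baseline and use separate saline-only animals as controls.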